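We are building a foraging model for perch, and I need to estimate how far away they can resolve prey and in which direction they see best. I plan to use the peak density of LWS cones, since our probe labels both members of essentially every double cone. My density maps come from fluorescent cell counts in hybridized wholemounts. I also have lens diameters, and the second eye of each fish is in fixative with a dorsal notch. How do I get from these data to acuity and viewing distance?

Your peak comes from hybridized tissue, and both answers depend on it. Hybridization apparently removes cones in patches. A lowered peak would shorten your viewing distance, and a displaced one would point the fish's gaze the wrong way. Because your probe has tied LWS to double cones, you can recount them by shape.

1. Flatmount the spare retinas unhybridized, photoreceptors uppermost. Count pairs at around 200 systematic random sites, adding more near the maximum.
2. Divide by frame area and smooth with a Gaussian kernel matched to the grid spacing. Read the peak pair density D in pairs per mm². LWS cell density is 2D.
3. Estimate focal length f as 2.55 times the lens radius in mm. Treating each pair as one sampling unit in a square array, acuity is at most (πf/180) × √D/2 cycles per degree.
4. Approximate distance as prey size divided by the tangent of the smallest resolvable angle, taking that angle as 1/acuity degrees. Project from the peak through the lens centre for direction.

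Evidence for the loss is limited, so compare old and new maps regionally to see how much yours were affected.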